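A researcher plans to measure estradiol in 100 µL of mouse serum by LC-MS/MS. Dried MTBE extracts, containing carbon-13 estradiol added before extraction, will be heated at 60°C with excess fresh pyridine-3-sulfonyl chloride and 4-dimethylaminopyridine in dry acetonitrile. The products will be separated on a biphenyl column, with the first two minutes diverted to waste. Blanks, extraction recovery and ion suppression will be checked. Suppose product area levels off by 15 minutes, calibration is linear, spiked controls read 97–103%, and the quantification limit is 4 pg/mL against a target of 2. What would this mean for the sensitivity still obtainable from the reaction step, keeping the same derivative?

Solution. Start with the gain required. Moving from 4 to 2 pg/mL means quantifying 0.2 pg of estradiol instead of 0.4 pg. At constant noise, signal must roughly double, which the reaction alone can deliver only if its present yield is about 50% or less.

Next, ask whether the validation establishes that yield. Carbon-13 estradiol reacts just as the analyte does, so controls could read 97–103% at either 30% or complete conversion. Linearity requires only a constant converted fraction. Extraction recovery and suppression checks address other losses, including any from DMAP escaping the divert window. None measures how much estradiol becomes the desired derivative.

That leaves the plateau, which shows only that net accumulation has stopped. Reagent exhaustion is unlikely with fresh, excess sulfonyl chloride in dry solvent, although stalling is possible if liberated acid consumes the DMAP. The stronger concern is that estradiol has two hydroxyls. Aqueous bicarbonate conditions favor the phenol, whereas DMAP in hot, dry acetonitrile also promotes sulfonylation of the 17β alcohol. The resulting bis-sulfonate, and any elimination or substitution products, would be missed by the monosulfonate transition. Continuing conversion should eventually lower the product area, but a broad maximum, or a mixture frozen as the base runs out, can look flat.

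The results therefore leave open a useful gain from the reaction, possibly the whole factor of two. I am confident that they do not demonstrate complete conversion, while substantial overreaction remains a plausible, unmeasured risk. I would run one comparison on identical spiked extracts, setting the present conditions against aqueous bicarbonate and acetone without DMAP, which gives the same phenolic derivative. After matched cleanup, compare absolute monosulfonate area and signal-to-noise, since internal standard ratios would cancel the improvement. In those samples, also look for residual estradiol and bis-sulfonate, extending the gradient to elute it. A doubling would put 2 pg/mL within reach, while equal areas with little of either species would send the effort elsewhere.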